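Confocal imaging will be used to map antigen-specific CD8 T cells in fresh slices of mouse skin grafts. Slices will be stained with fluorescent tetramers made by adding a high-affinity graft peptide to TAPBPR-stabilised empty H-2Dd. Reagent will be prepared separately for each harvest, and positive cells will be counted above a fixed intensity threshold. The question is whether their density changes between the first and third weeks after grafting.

We will analyse only slices stained with batches loaded overnight at 4 °C, with tenfold molar peptide over MHC monomer, and shown to be free of TAPBPR. Each washed batch must lack the 45–50 kDa SDS-PAGE band visible in its no-peptide control. Failing batches will be loaded longer, rewashed and retested.

An hour's loading is unacceptable because this allele exchanges chaperone for peptide slowly, and washing leaves bound chaperone behind. The resulting weaker staining could push cells below threshold and mimic lower density. Loading times are poorly charted across peptides, so the gel will decide eligibility.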